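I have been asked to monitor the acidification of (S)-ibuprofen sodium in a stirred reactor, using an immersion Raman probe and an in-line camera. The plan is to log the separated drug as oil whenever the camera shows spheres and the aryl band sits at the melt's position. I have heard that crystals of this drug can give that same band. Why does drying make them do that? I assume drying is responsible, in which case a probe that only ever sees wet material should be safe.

A Raman band reports on the local surroundings of one molecular vibration, and a crystal and a liquid can put it in the same place. The usual (S)-ibuprofen crystal gives 1609 cm⁻¹, whereas both the melt and the dried crystalline precipitate from hydrochloric acid give 1614 cm⁻¹. That precipitate is a different crystal form, so comparison with the usual crystal alone misses it.

I was too quick to blame drying, though. Filtering or drying could produce the form, but finding it in a dry powder doesn't establish when it appeared. I can't assume my reactor is free of it.

Nor will the camera protect me. Round, wet particles near a dissolving tablet of the salt contain crystalline material within about 20 minutes, presumably from growth inside droplets that keep their outline. Their spectra differ from the dried precipitate's, so I should look for any departure from the melt.

Here is what the job needs.

1. I will record full spectra of the sodium salt, the usual crystal, the melt and the blank medium.
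2. I will withdraw wet aliquots at first cloudiness and late in the run, keeping turbid liquid and settled material separate.
3. I will take them straight to a Raman microscope, since the probe averages over many particles. Each comparison will cover the whole range, including the C–H region at 2850–3100 cm⁻¹.
4. I will rotate those same particles between crossed polarizers, because a crystal can be dark at one angle.
5. If particles with the melt's band show birefringence, or extra or sharper peaks, I will drop that band as a marker and confirm by powder diffraction, keeping the sample wet.

The probe and camera can time the separation. I will enter "oil" in the log only for stages whose aliquots match the melt throughout and show no order.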